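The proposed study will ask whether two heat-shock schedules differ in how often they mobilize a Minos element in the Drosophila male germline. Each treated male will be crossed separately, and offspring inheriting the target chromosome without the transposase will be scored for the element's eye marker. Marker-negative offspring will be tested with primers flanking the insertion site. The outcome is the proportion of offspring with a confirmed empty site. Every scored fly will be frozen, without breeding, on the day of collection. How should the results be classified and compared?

Classification will rest on marker scoring and PCR. Protein or phenotype checks are needed when an excision line is to stand for a working gene, because a Minos line can lack detectable protein after complete excision without any coding change. Here the flies are frozen without founding lines, so none becomes a control or a mutant stock. The outcome concerns only whether the element has left, which PCR addresses directly.

1. We will record the father, schedule and marker status of every eligible offspring, with scorers unaware of the schedule.

2. DNA will be extracted individually from marker-negative flies. Each plate will include the original insertion stock, insertion-free DNA and a water blank.

3. The assay must distinguish the target chromosome from its homolog, which could otherwise supply an empty-site band in every fly. We will therefore cross the males to females homozygous for an unmarked, sequence-distinguishable version of the locus, and use a flanking primer specific to the target chromosome. Maternal-stock DNA must give no product with this pair.

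4. A product of approximately empty-site length will count as a confirmed excision. Products of other sizes will be tabulated separately. Samples with no product will be repeated with a DNA quality control and with primers for both transposon junctions, then classed as retaining element sequence or unresolved.

5. For each father, the excision proportion will be the number of confirmed empty sites divided by all eligible offspring scored.

6. Fathers will be the units of replication, since siblings can inherit the same premeiotic event. We will report the difference in mean proportion between schedules, with a 95% interval obtained by resampling fathers within each schedule.

7. The comparison will be repeated with unresolved flies counted as excisions, to see whether they affect the conclusion.

No staining or complementation crosses are required. We will prefer the schedule with the higher proportion if the interval excludes zero, and otherwise use the more convenient one.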